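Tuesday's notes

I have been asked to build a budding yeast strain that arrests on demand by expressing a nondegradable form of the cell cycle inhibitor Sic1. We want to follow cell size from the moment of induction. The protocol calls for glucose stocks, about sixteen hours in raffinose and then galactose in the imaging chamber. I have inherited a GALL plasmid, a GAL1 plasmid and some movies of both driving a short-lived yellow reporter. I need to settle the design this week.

What matters most is how much inhibitor accumulates during those sixteen hours. Any leak could enlarge cells before filming and favor cells that have lost the construct.

GALL appeals to me because its peak is only about 2% of GAL1's. But that describes the on state, and in raffinose GALL is the leakier of the two. Without glucose I lose Mig1 repression and rely on Gal80, which needs two adjacent Gal4 sites to inhibit fully. The truncation leaves one of them, which probably explains the leak. GALL also fluctuates and declines after roughly an hour and a half, which is poor for holding an arrest. My default is therefore one copy of full-length GAL1.

Can the old movies confirm that? They cannot, because a short-lived reporter disappears before a trickle becomes visible. I'll put a yellow protein with no degron behind each promoter and verify single integrations.

I'll read both at steady state in glucose and in our exact raffinose recipe, and read GAL1 fully induced. Every medium gets a reporter-free culture whose autofluorescence I subtract. My leak figure will be the corrected uninduced reading over the corrected induced GAL1 reading. The raffinose figure is the one to watch, since strain background could shift the ranking.

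The short-lived reporter is still right for following induction and shutoff cell by cell. I'll keep the tightest promoter that responds quickly, strongly and evenly enough. Should GAL1 overshoot, I can try a briefer pulse.

Even a blank reading won't prove that the Sic1 strain is unaffected. I'll maintain it on glucose, then count arrested cells after raffinose and in a galactose-free chamber at the end of the movie. If there are too many, I'll cut the raffinose time or add a second control on the protein's activity.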